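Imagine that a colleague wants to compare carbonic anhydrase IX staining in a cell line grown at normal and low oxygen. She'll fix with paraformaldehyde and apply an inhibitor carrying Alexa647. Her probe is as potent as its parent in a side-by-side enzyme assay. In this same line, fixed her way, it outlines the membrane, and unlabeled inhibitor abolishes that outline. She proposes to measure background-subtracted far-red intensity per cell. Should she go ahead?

Images like hers arise when a labeled inhibitor binds its enzyme and stays through the washes. They can mislead when a dye is picked for low autofluorescence alone, since a dye can weaken binding even from an exposed site, and staining in live cells can fail in fixed ones. But look at what she knows already. Her conjugate retains its parent's potency and gives blockable staining in exactly the preparation she will use. So yes, she should keep Alexa647, image both oxygen conditions at identical settings, and compare the intensities.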